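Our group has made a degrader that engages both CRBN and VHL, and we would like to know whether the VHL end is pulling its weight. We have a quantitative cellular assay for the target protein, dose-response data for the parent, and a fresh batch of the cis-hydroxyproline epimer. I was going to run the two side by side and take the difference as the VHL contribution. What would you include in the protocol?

Test the parent itself in matched wild-type and VHL-knockout cells, and make that your measure of what VHL adds. The subtraction you propose requires both compounds to reach the same intracellular concentration. A single inverted stereocenter can increase exposure, and with the CRBN arm still working, the epimer could equal or surpass a parent that depends heavily on VHL.

Add a CRBN knockout to see what VHL achieves alone. Where knockouts are unavailable, occupy VHL with 20 µM VH298 or CRBN with 20 µM pomalidomide beforehand, and show that this stops an appropriate single-ligase degrader. Then complete the protocol as follows.

- Collect kinetics in all three backgrounds. Fit the remaining target fraction with F(t) = 1 − Dmax × (1 − exp(−λt)), and read λmax from the plateau of λ against concentration, ignoring the hook region. Knockout rates that total the wild-type rate suggest additivity and give approximate shares. Conclude that VHL offers no detectable benefit in these cells only when its removal spares both speed and potency.

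- Put your side-by-side comparison in the VHL knockout. Only CRBN is available to either compound there, so a more potent epimer reveals a mismatch that also affects wild-type results.

- Assess exposure with a CRBN NanoBRET tracer in intact and lysed cells, at times on either side of your degradation readout. For each compound, R = IC50(live)/IC50(lysed). A reduced R for the epimer, with unchanged binding in lysate, points to higher availability.

- Run the negative controls. Expect no degradation from the epimer in CRBN-null cells, from the N-methyl glutarimide in VHL-null cells, or from the doubly inactive analog anywhere. Keep to your protein assay, as viability also responds to target inhibition.

Support for the exposure effect is narrow and inferred from engagement, so your pair may behave differently. Knockout clones also have quirks of their own, which makes a large shift worth repeating in another clone.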